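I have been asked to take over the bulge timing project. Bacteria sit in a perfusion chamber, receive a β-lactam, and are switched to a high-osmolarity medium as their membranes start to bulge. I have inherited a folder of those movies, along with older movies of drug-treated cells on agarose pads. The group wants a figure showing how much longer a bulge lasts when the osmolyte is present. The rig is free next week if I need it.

Most people would start by subtracting the pad median from the chamber median. But that would credit the osmolyte with anything the flow does. An attached bulge grows until its tension, pR/2 for turgor pressure p and radius R, breaks it. Even gentle flow can pull it off, after which it stops growing and lingers. Timing that loose bulge would tell me little about its cell.

So I do need the rig. My priority is a flow-only control, with the same device, rate, drug and medium switch, but no osmolyte. That becomes the baseline. I will take frames at least every two seconds and allow for lifetimes of tens of minutes, checking that the inherited movies do too.

I will start each clock when the fitted radius passes 0.2 μm, using the first bulge to burst if a cell has several. Then I must watch the connection. A gap or independent movement gets scored as detachment, and from there I follow bulge and body separately. Stalled growth earns a closer look.

At rupture I stop the clock and take the radius from the previous frame. Events shorter than a frame or a second, whichever is longer, get their own tally. Bulges that wash away or outlast the movie are censored.

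The figure should show each condition's detached fraction, plus lifetimes with and without those bulges. I cannot just delete them, because long-lived bulges have more chances to come off. I will treat detachment as a competing outcome and use bootstrap intervals and distribution-free comparisons for these roughly exponential times.

Finally, I will plot radius against time for the longest survivors. Plateaus after separation would implicate detachment. If attached control bulges also outlast those on pads, I will look for other platform differences and repeat with less flow or none. Evidence for the flow effect is limited, and detachment's share is unsettled, so I need to measure it here.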